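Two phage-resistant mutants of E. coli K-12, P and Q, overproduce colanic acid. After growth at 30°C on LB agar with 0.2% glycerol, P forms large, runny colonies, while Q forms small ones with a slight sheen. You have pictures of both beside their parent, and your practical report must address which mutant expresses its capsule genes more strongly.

Mucoidy can depend more on how much colanic acid is shed than on how strongly its genes are transcribed.

**Question 1. What ranking do the pictures support?**

They support none. P may release most of its polymer, while Q could have far higher expression and hold its polymer on the cell surface. Describe the colonies and call the ranking undetermined. Putting Q first is also unjustified, since the idea that strong activation causes anchoring is unproven.

**Question 2. Which measurement would settle it?**

Grow all three strains in matching broth at 30°C, and run RT-qPCR for *wza* in exponential and stationary phases, with *rprA* as another Rcs readout. Normalize to 16S rRNA, then express each value relative to the parent.

**Question 3. What must you check before extracting RNA?**

Check that the cells pellet, since anchored capsule can keep them suspended. Centrifuge 1 ml for 10 minutes at 3,300 × g and divide turbidity at mid-depth by the initial value. A ratio near one means that decanting would discard most of the cells.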